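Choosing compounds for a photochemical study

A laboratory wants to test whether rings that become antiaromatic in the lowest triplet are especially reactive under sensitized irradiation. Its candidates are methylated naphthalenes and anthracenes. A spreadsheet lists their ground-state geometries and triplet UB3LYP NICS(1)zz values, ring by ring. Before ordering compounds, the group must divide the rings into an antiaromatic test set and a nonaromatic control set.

The design depends on correct ring labels, and the spreadsheet cannot yet supply them. For triplets of small acenes, expect UB3LYP to exceed full π-space CASSCF by about 10–30 ppm, however small the spin contamination. Sorting by sign can therefore put the natural controls into the test set and obscure a real difference in reactivity. An entry near +10 ppm does not establish antiaromaticity, so revisit modestly positive entries first.

Recalculate the shieldings with state-optimized CASSCF-GIAO at each ground-state geometry, for example in Dalton with 6-311G(d). Use ten active π electrons in ten orbitals for naphthalenes, and fourteen in fourteen for anthracenes. Identify the triplet by symmetry and dominant configurations, since the energy order may mislead. At 1 Å above each ring center, take the orbital shielding perpendicular to the ring and form NICS(1)zz = −σzz.

Put clearly positive rings in the test set and rings within a few ppm of zero among the controls. Clearly negative rings are aromatic and belong in neither group.

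Where CASSCF is out of reach, pair each UB3LYP job with UHF-GIAO, keeping geometry and basis unchanged. UHF generally leans the opposite way, although the pair need not enclose the correct value. Use labels on which both agree. Treat modest values that straddle zero as probably nonaromatic, and record both.

Before ordering, confirm that each control also has isotropic NICS(0) and NICS(1) near zero. A large positive NICS(0)zz is no reason to reject it. For borderline rings, map the isotropic shielding and look for the deshielded interior and weakened, outward-shifted bond shielding of strong antiaromaticity.

Do not repair the spreadsheet with a constant offset. The bias varies, is documented for very few molecules, and is judged against a reference lacking dynamic correlation. These assignments also cannot be carried over to reactions of excited singlets.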